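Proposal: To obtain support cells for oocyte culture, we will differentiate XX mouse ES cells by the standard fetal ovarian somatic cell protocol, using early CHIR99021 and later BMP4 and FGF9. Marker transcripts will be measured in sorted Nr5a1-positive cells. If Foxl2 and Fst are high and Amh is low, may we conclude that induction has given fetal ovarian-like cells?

Review: Undifferentiated cells could distort a bulk measurement, but your sort excludes them. One might also pause over an inducing signal that could keep influencing fate after its withdrawal. That is the suspected reason why XY cells turn ovarian after CHIR99021, and why making Sertoli-like cells takes 20 μM IWR1 on day 4, with BMP4 and FGF9 unchanged.

For this to be a problem, however, the signal must oppose the fate you want. You are making ovarian cells from an XX line, exactly as the protocol intends, so those markers would support your conclusion. Proceed with 20 ng/mL BMP4 and 2 ng/mL FGF9 from day 4, without a WNT inhibitor, and read the panel as usual.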